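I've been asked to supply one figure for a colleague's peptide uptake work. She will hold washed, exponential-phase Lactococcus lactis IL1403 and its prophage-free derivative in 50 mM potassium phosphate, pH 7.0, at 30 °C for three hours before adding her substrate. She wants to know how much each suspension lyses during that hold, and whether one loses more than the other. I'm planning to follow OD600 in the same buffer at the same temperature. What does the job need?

These readings come from light scattered by cells in suspension. As autolysins break down the walls and cells burst, turbidity falls. How fast it falls depends on the buffer and temperature as well as the strain, so each curve describes a strain under particular conditions.

That matters when someone wants to call two strains alike in general. Prophage-free IL1403 lyses faster than its parent in plain buffer at 37 °C, a difference missed both in Triton and at 30 °C. My colleague, however, is asking only about three hours in plain buffer at 30 °C. Measuring under that condition answers her directly, so my plan stands.

1. I'll grow at least three independent cultures of each strain in M17 with 0.5% glucose, harvesting at an OD600 of 0.6.
2. I'll spin them at 5,000 × g for 15 minutes at 4 °C and wash them once in her phosphate buffer.
3. I'll resuspend them in the same buffer to an OD600 of 0.7 and load a microplate, including wells of buffer alone.
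4. I'll hold the plate at 30 °C and take readings at the start and every 15 minutes for three hours.
5. After subtracting the blank, I'll work out percentage lysis as 100 × (1 − ODt/OD0), with OD0 as the first reading and ODt as the reading at time t.
6. I'll compare the strain means at three hours against the spread among their independent cultures.

I expect weak lysis from both. That would be a useful answer, since she wants to know what is lost during a fixed hold, and the run can end when her hold does.

I'll send her the two curves and the three-hour values with their spread, captioned as lysis of washed cells in phosphate buffer at 30 °C.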